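It is easy to decide that proximity labelling doesn't work in primary T cells. The enzyme UltraID, which attaches biotin to proteins around it, can produce no signal there under the brief, low-dose treatment used for cell lines. A larger dose over hours succeeds, perhaps by overcoming the cells' own demand for biotin.

We remind users of this because any standard dose reflects the system it was developed on. A more demanding system can fail at that dose while being entirely capable. Consider this request to our strain facility.

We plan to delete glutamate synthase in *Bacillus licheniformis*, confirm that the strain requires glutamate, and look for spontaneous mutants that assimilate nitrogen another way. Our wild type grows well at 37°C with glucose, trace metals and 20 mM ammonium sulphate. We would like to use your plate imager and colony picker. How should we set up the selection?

The only available recipe was validated on the intact pathway, so a replacement with greater needs could go unnoticed. Ammonium is the equivalent of biotin here, and a newly recruited enzyme is the demanding user. In *B. subtilis*, this selection gives no suppressors at 25 mM ammonium sulphate but gives them readily at 134 mM, probably because the substitute route starts out inefficient. For your species this is only a suspicion, but one recipe could leave you wrongly reporting that no bypass exists.

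Make substrate concentration the first variable you test. Find the most ammonium sulphate your wild type tolerates, and pour a glutamate-free series from 20 mM to that limit. If tolerated, include 134 mM with and without 74 mM urea. Spread about 10⁷ washed cells per plate and image for at least eight days. Consider larger populations only if the whole series stays empty, and state the concentrations with any negative result.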